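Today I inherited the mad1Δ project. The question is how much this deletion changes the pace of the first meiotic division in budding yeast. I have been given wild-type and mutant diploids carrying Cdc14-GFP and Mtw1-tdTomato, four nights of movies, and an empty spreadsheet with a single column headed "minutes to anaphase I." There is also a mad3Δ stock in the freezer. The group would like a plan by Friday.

My first decision is what counts as anaphase. These strains invite me to use Cdc14 release, but mad1Δ cells, like mad2Δ cells, often release it before the kinetochore cluster divides. I would be stopping the clock before metaphase had started and overstating the speedup. I need bulk cohesin loss as my endpoint, so I will build Rec8-GFP Mtw1-tdTomato diploids without the green Cdc14 tag.

The single column also has to go. I expect the mutant to take longer getting from prophase exit to metaphase I and then to spend less time in metaphase. A total would blend those changes, and starting at spindle formation could miss the delay.

For each cell, I will log t0 when the dispersed kinetochores recluster, t1 when they split in two, and t2 at the first frame of a sharp, lasting fall in Rec8. Some Rec8 stays around the centromeres until meiosis II, so I must not wait for darkness. I will use pilot movies of every genotype to match the threshold to poleward separation, then freeze one rule. My columns will be t1 − t0, t2 − t1 and t2 − t0.

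The old movies are still useful. I can plot release time minus splitting time cell by cell, with negative values showing reversed order. Those cells stay in, since discarding them would remove precisely the affected mutants. I cannot convert release times into Rec8 times with a known correction, but I can estimate the offset by referring both sets of strains to splitting.

I will thaw and tag mad3Δ too. It shortens metaphase while keeping the usual order, although it has its own defect in chromosome association with the spindle. Anything I see only in mad1Δ should not be blamed on checkpoint loss. Why the order reverses is unresolved, so I will not claim a mechanism.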